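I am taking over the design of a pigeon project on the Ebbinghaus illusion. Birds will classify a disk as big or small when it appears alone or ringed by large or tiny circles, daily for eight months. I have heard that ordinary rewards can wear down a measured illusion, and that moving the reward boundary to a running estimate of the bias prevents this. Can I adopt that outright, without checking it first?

No, I need to check. In simulated learners with separate criteria, rewards that conflict with perception move those criteria. Physical scoring erases the measured bias, and feeding ambiguous trials randomly, always or never reduces it. The same learning is the likeliest reason monkeys' illusions can decline. In pigeons it is something to anticipate and look for, since a bird might never form separate criteria.

The remedy also has limits. It preserves constant biases in simulation, but mistracks drifting ones when separate criteria learn at animal-like rates, and it reads any ring-specific criterion as perception.

I'll therefore chart each ring's bias against the lone disk from first exposure, allowing for stimulus settings. A decline would call for about 30 sessions comparing reward rules on new, matched, counterbalanced rings. For the moving boundary, I'd jointly refit cumulative normal curves after each trial, with one shared decision bias and a perceptual shift per ring, zero for the lone disk. Only the perceptual shift would move the border between rewarded "big" and "small" pecks.

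Ordinary rewards stay while the chart is level with narrow error bars. I'll adopt the moving boundary if it keeps a bias that they lose.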